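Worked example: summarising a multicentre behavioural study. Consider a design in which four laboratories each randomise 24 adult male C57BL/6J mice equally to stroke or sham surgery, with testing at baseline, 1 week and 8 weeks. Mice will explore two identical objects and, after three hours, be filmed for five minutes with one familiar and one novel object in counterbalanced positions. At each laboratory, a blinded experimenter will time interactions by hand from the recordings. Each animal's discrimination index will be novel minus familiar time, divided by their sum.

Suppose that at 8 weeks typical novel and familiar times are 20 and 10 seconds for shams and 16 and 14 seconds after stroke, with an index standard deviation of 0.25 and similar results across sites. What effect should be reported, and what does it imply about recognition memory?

Report that stroke lowers the discrimination index by about 0.27 (approximate 95% confidence interval 0.17 to 0.37), indicating impaired three-hour recognition memory at 8 weeks.

Shams score 10/30, or 0.33, and stroke mice score 2/30, or 0.07. With 48 mice per group, the standard error of the difference is 0.25 × √(2/48), or 0.051, and the effect is about 1.1 standard deviations. The full analysis should include laboratory as a blocking factor.

Poor mobility or motivation could mimic forgetting if stroke mice barely explored, but both groups spend 30 seconds with the objects, and counterbalancing handles side bias. What stroke reduces, consistently across sites, is preference for the novel object.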